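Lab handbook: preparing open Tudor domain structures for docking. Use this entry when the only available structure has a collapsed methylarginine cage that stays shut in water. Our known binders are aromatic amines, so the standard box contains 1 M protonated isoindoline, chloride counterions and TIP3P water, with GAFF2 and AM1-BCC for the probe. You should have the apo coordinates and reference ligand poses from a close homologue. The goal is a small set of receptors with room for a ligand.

Do not count on the positive charge to disperse the probe. At this salt concentration, electrostatic repulsion is screened over roughly 3 Å, and the rings can stack. The cage then sees fewer free probes than you intended.

1. Run a pilot with ordinary parameters. Calculate cluster sizes and the radial distribution function between probe ring centres. Persistent stacks and a strong peak at 3.5–6 Å mean that a correction is needed. If mixing is already even, go to step 6.

2. Fix an uncharged dummy atom at the centre of each probe's aromatic ring. This lets you control stacking without altering the real atoms.

3. Apply U(r) = ε[(Rmin/r)^12 − 2(Rmin/r)^6] between dummies, with Rmin = 12 Å and ε = 0.0001 kcal/mol. Enter 6 Å in Amber, which expects Rmin/2. The penalty is about 53 kcal/mol at 4 Å but only 0.4 at 6 Å, so it acts mainly on close contacts.

4. Zero the dummy's Lennard-Jones interactions with every other atom type using ParmEd's changeLJPair. Otherwise, combining rules make it repel water and the cage itself.

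5. Repeat the pilot. Require the stacking peak to vanish and the curve to settle near one. Support for these settings is limited to short simulations of one probe and force field, so this check is essential.

6. Start with ten 20 ns replicas, dropping the first 10 ns of each for mixing. Run pyrimidine separately, since different probes can expose different conformations.

7. Cluster on cage side-chain RMSD. Check pocket volume, cross-cage distance and appearance even in minor clusters, because open states are usually uncommon.

8. Dock the reference ligands and aim for an RMSD below 2 Å, which shows that the opening is useful.

Leave the correction out when studying self-association. It can also hide states in which several probes share the cage.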